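A materials chemist would naturally assume that two dyes, used sparingly, merely report how two peptides mix within a fibre. Yet exchanging which peptide carries which dye can change the apparent mixing, probably because each dye disturbs packing differently. Imaging more fibres only measures the biased value more precisely.

A microbiologist can be equally misled when a protein fragment fused to fluorescent mCherry gathers at a bacterium's poles. The tag probably pairs up fragments that couldn't get there singly. Tag-only and mutant controls both look clean, because localisation needs fragment and tag together.

In each case the label helps to create a perfectly repeatable result.

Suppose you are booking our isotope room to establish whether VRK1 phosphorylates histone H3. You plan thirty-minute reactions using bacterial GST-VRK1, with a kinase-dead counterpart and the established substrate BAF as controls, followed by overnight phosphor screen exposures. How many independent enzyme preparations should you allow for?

Every one would bear the same attachment, so any influence it has would recur, as the dye bias does from fibre to fibre. Your dead kinase, like the mutated fragment, would go blank whether or not the tag was helping. Replication could thus make a false substrate assignment look secure.

GST-VRK1 can label H3 where untagged VRK1 gives no detectable signal, although both handle an established substrate equally well. Nobody knows why. We advise spending your first session on one preparation, half cleaved and half mock-treated. Remove the released GST and protease, check a stained gel, and run both halves against H3 and BAF at matched molarity in the linear range. If H3 labelling alone disappears, attribute it to the tagged preparation. Then book your replicates as repeats of this whole comparison.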